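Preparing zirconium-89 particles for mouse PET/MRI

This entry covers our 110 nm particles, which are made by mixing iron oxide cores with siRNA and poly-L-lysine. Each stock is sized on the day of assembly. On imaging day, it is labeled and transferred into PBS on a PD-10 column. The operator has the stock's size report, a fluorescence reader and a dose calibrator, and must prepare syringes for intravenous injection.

These particles are held together by charge, and their size report predates the column. Desalting into PBS can itself generate micron-scale aggregates capable of blocking lung capillaries.

1. Equilibrate with 25 mL PBS, load, and collect 0.2 mL fractions. Pool about 1 mL where fluorescence and activity coincide, because that identifies labeled particles.
2. **Push the pool through a sterile 0.22 µm PVDF filter.** This removes aggregates while typically keeping around 80% of the material. It is unsuitable if the main population approaches 200 nm.
3. Measure filtrate activity per milliliter, and read its concentration from a curve of the same particles, because the stock value no longer applies.
4. Draw up dose per kilogram × body mass ÷ filtrate concentration. Dilution is substantial, so verify that an allowed volume supplies enough activity and iron.
5. Run thin-layer chromatography to detect free metal. It cannot reveal clumping.

Experience across formulations is limited, so first practice with nonradioactive zirconium. Confirm recovery, siRNA retention and a single light-scattering peak with a polydispersity index below about 0.3.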